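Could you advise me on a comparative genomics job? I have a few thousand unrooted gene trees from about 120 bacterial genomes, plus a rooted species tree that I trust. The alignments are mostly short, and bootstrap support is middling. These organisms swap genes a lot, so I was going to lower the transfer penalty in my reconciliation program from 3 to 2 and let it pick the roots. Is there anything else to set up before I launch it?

Transfers and reconstruction errors scramble a gene tree's branching order, while the root signal in its branch lengths largely survives. So start from the lengths.

For every candidate root, calculate 2d(a,i)/d(i,j) − 1 for each pair of tips i and j, with a their common ancestor and d the distance along the tree. Take the root with the lowest root mean square. This is minimal ancestor deviation (MAD) rooting, and its main weakness is strong rate variation among lineages.

Next, reconcile those rooted trees and divide inferred transfers by tip number. Above about 0.05, stay with MAD. That rough cutoff stretches to 0.1 only for almost flawless trees, which yours probably aren't.

Below it, let your program choose the root, but raise the transfer penalty to 5, with duplication 2 and loss 1. Lowering it hurts rooting even when transfer is rampant, possibly because wrong roots become too easy to explain. Even 5 won't save your most mobile families, whose reconciliation roots will drift toward the tips. Also, don't assume that this setting improves event counts.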